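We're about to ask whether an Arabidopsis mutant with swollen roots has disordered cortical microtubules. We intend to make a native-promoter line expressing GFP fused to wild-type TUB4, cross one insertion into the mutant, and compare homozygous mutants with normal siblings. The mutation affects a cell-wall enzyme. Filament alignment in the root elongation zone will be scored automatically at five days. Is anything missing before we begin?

Reviewers often ask whether the marker's insertion site differs between genotypes, but crossing in a single insertion settles that. My question is about something both groups share, a label that must be built into the structure you are measuring. Some tissues leave a tagged component largely unassembled even when others use it well. Matching the groups cannot help then, since both lose the signal that would distinguish them.

Your component is wild-type GFP-TUB4, and the root is where it is known to fail. It decorates shoot microtubules but gives cytosolic fluorescence in roots. Your software may still return alignment values from that haze, and they would probably be low in both genotypes. You could conclude that the mutation leaves the arrays unchanged without ever having seen them. More transformants are unlikely to help, because the pattern recurs across independent lines.

Make the line with TUB4-T166A instead, counting residues from tubulin's initiator methionine. Changing this threonine to alanine produces strong root labelling. The kinase NEK6 phosphorylates the site in vitro, so escape from phosphorylation is probably why. Retain N-terminal GFP and about 1.5 kb of native promoter, and inspect the elongation zone in roughly ten lines. Growth is reportedly normal, but because your phenotype is root shape, measure elongation, skewing and cell-file twisting against untransformed plants before choosing the T166A line to cross.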